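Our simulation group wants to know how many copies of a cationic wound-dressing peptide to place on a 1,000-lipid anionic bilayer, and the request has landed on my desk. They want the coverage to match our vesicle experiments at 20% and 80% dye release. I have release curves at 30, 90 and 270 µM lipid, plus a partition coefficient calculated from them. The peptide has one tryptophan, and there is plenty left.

That coefficient could overcrowd their bilayer, since leakage can give values severalfold above fluorescence despite tidy fits. The evidence is slim, so I will check ours.

I will record blank-corrected tryptophan spectra without dye at each relevant peptide concentration P and lipid concentration L, because partitioning can rise and fall with both. I will fit two log-normal bands, taking the free band's position and width from a known peptide solution. Scaling that solution's concentration by the free band's relative amplitude gives unbound peptide, F. The simulators then need 1,000 × (P − F)/L copies.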